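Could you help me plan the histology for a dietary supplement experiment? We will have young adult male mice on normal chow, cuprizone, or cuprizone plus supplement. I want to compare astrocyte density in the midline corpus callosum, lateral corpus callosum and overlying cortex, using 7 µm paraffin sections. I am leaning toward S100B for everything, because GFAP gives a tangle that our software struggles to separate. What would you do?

Add GFAP for the lateral corpus callosum, and choose each region's marker by coverage before worrying about the software. In thin paraffin sections from such mice, S100B can miss a third or more of lateral GFAP-positive cells, both untreated and during demyelination, while labeling nearly all at the midline. If the missed share differed with your supplement, it could look like a treatment effect.

1. Fix the sampling positions in advance, and keep the three regions separate in the analysis.

2. Stain for GFAP at 1:200 laterally, counting by hand if necessary. Report GFAP-positive cells, because GFAP's own coverage there is not established.

3. Keep S100B for the cortex, where healthy protoplasmic astrocytes lack detectable GFAP. ALDH1L1, clone N103/39 at 1:1000, is an alternative, but it is weak in healthy gray matter and may not recover the missed lateral cells.

4. Check for S100B-labeled oligodendrocytes wherever you use that marker. I would first try a co-stain with a broad oligodendroglial marker. Excluding them will not restore unlabeled astrocytes.

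5. Co-stain about three mice from each of your groups for S100B, GFAP and DAPI, ideally adding SOX9 or ALDH1L1. Take z-stacks with identical settings, and have a blinded scorer count confirmed astrocyte cell bodies lacking S100B. Use the midline as the positive control.

The stacks matter because the cause is unsettled. The cells could be a distinct subpopulation or only faintly stained, or GFAP processes beside other nuclei could be mistaken for cells. The gap is known for one antibody and preparation, so do not use its size to correct your counts.

If the gap appears only in two-dimensional scoring, correct the scoring and keep S100B. Keep it also wherever it misses few astrocytes in every group. Wherever it misses many, or the share varies between groups, base your comparison on GFAP or a combination with better local coverage.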